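After weeks in chromate, a dividing lung cell may hold only about a third as much chromium as after one day. The medium has been redosed and growth is still poor, yet the burden is lower, and we don't know why.

Now take infected cultures given a drug that stops cell compartments acidifying. Added during rapid viral replication, it can cut the yield sharply. Present throughout, it can leave the final yield untouched, possibly because cells compensate. Both times, longer treatment delivers less.

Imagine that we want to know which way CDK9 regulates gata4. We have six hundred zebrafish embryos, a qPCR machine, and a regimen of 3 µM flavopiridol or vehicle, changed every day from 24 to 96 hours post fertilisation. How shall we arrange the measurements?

Again we have an unbroken exposure, during which the initial effect may ebb. Our bath, like the chromate medium, tells us what we supplied. Our last sample, like the virus yield, may hide an early sensitivity. In fact gata4 drops and later overshoots, so we could get its response backwards.

Despite daily changes, phosphorylation of CDK9's target, polymerase II Ser2, can recover by 96 hours as Cdk9 protein accumulates. So we take RNA and protein within hours of the first dose, then daily to the end, always beside vehicle siblings. We read gata4's direction when phospho-Ser2 is first clearly down, and regard any later reversal as possible rebound, whatever the late blot shows.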